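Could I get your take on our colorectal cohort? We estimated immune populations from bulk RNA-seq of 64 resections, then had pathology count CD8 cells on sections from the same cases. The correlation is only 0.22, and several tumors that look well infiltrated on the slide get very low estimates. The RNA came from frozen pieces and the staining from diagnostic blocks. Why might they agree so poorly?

My best bet is that the frozen piece and the diagnostic block sampled different tissue. Colorectal CD8 cells often concentrate at the invasive margin, which diagnostic blocks usually include, while banked pieces tend to come from the luminal or central tumor. That would give just your pattern of infiltrated slides with low estimates.

The quickest check is to plot the mean log expression of CD8A and CD8B against both measurements. If the discordant tumors have little marker RNA, suspect the tissue. If the markers track the counts but the estimates don't, suspect the deconvolution.

I would work through the causes in this order:

1. The regions differ. Ask pathology to score tumor center and invasive margin separately, in cells per square millimeter, avoiding hotspot selection. Better agreement with the center supports this explanation. An H&E of any remaining frozen tissue will also reveal mucin, necrosis, adenoma or normal mucosa.

2. The algorithm is misassigning CD8 signal. Look for unexpectedly high NK or CD4 estimates in the discordant cases. Confirm that you supplied unlogged TPM if the method expects it, then compare with EPIC or quanTIseq. If you used unweighted least squares and the raw CD4 and CD8 estimates correlate at -0.3 or below, a few extreme genes may be dominating the fit. Drop each tumor's most expressed signature gene from the whole analysis and refit, repeating until r exceeds -0.3, then recheck against your counts.

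3. The denominators differ. Default CIBERSORT output is a fraction of leukocytes, so a tumor rich in both CD8 and myeloid cells can score low. Use absolute mode or MCP-counter scores for comparison with cell density.

4. Some RNA is poor. Check whether the outliers share low RIN, low library complexity or a sequencing batch, and repeat the comparison without samples that fail your quality criteria.

Use Spearman correlation, since a few heavily infiltrated, mismatch repair deficient tumors can dominate Pearson. With 64 cases, your 0.22 is also imprecise, with a 95% interval of roughly zero to 0.44.

If it remains unresolved, run an FFPE-compatible expression assay on sections adjacent to the stained ones for about a dozen cases, both discordant and concordant. Meanwhile, I would treat the pathology counts as your primary CD8 measure.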